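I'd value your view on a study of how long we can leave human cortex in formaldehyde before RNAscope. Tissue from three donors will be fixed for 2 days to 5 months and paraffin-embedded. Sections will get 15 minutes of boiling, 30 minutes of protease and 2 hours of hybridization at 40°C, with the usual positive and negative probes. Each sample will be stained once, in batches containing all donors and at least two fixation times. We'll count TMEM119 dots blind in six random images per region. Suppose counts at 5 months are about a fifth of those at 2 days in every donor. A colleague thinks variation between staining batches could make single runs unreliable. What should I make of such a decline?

Your colleague's concern comes down to size. As a rough estimate, runs of a standardised RNAscope protocol might differ by 20 to 30%, and occasionally twofold. You would need a fivefold difference that fell against the long-fixed samples in all three donors. Because each batch includes every donor and at least two fixation times, you can also check the trend within runs, where a shared staining effect largely cancels. Batch variation could blur neighbouring time points, but is very unlikely to create this decline.

Counting limits don't offer a good alternative. Microglia are patchy and make up only roughly a tenth of cortical cells, but if six fields yield a few hundred dots across dozens of cells, sampling error is probably a few tens of percent against an 80% loss. Dots merging in the brightest samples would undercount the 2-day signal and make the decline look smaller.

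The remaining issue is what has been lost. Formaldehyde penetrates a few millimetres of tissue within about a day, while crosslinking and RNA modification continue for weeks or longer. Five months is about 75 times your shortest exposure, yet both get the same 15 minutes of boiling and 30 minutes of protease. Retrieval probably falls behind, leaving some RNA present but inaccessible, alongside some that is damaged. That is part of the fixation effect you are trying to measure. The positive control will probably fall too, which would support this reading.

I would take the decline as real: five months in formaldehyde costs about 80% of detectable TMEM119 signal under this protocol. It does not imply fewer microglia or lower original expression, or prove that the RNA was destroyed. Use the intermediate times to set your limit at the loss you can tolerate, and match fixation times in quantitative comparisons.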